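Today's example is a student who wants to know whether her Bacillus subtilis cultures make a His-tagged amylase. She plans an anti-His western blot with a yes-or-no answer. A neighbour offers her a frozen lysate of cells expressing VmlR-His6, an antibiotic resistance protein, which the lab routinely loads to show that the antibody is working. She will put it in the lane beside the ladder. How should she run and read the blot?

You may remember that this particular construct has a weakness. A C-terminal His6 on VmlR leaves tiamulin resistance alone while lowering resistance to a sister compound, retapamulin, by a factor of about eight. That matters when the strain stands in for wild type in an antibiotic experiment. There you would compare MICs for parent, tagged strain and knockout on every drug, and check transcript induction wherever protection was partial.

Now look at the job it has here. It supplies a band that an anti-His antibody recognises. Nothing she concludes about amylase depends on how much antibiotic those cells could survive, so the ordinary procedure is right.

First, she collects cells and medium from her amylase culture, since amylases are often secreted. She prepares the same fractions from the host without the construct, which will reveal any background bands.

Second, she heats the samples in SDS sample buffer and loads matched amounts, along with the ladder and the borrowed lysate. An empty lane after the positive control helps keep spillover out of her samples.

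Third, she runs the gel, transfers the proteins and stains the membrane with Ponceau S to see that the transfer was even.

Fourth, she blocks the membrane, incubates it with anti-His antibody, washes it, adds a secondary antibody if her system needs one, and washes again before developing.

Finally, she reads the controls before the samples. A VmlR band tells her that detection worked. A band of the expected size in her amylase culture, absent from the plain host, tells her that the tagged enzyme is being made. If only the control appears, she has no detectable tagged amylase in those samples. If the whole membrane is blank, she should troubleshoot the blot and repeat it.

None of these readings calls for an MIC. She should accept the lysate and run her gel.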